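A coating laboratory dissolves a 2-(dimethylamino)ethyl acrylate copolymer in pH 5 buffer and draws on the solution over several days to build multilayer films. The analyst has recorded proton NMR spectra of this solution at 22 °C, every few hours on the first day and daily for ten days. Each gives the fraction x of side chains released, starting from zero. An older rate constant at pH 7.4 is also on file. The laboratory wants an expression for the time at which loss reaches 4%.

Most people would first write k = kOH[OH⁻] and divide the pH 7.4 constant by 250. For this polymer the true divisor is roughly seven initially and twenty later, so the derivation must start from the pH 5 spectra.

Intact esters disappear as dx/dt = k(1 − x), so y = −ln(1 − x) accumulates at rate k. That rate falls from k1 to k2 around a time t1, typically one day. Hence y = k1·t early, and y = k1·t1 + k2(t − t1) afterwards. Fit both segments and set y to B = −ln(0.96) = 0.041. Then t = B/k1 if B ≤ k1·t1, and otherwise t = t1 + (B − k1·t1)/k2.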